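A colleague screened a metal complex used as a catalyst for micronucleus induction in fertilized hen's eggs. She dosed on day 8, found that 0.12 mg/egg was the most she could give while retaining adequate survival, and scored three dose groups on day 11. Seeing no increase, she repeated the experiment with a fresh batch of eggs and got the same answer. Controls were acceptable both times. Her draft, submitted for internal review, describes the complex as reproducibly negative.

This conclusion could clear a genotoxic substance merely because it kills young embryos first. Both runs shared the same low dose cap, so their agreement does not address that risk. Potassium dichromate illustrates the problem, as it often escapes detection on day 8 but is picked up on day 9, when about twice as much is tolerated.

Strong toxicity below 1 mg/egg with no rise in micronuclei should trigger a day-9 retest. She should first redetermine the maximum dose for a single application on that day, exploring beyond 1.2 mg/egg where solubility permits, since some compounds gain about tenfold. Carrying over 0.12 mg/egg as the maximum would throw away the advantage.

The definitive run needs at least three levels, topped by the highest with 40% viability or better, and both controls. Sampling stays on day 11, with six viable eggs per group and 1,000 erythrocytes per egg.

The revised draft should acknowledge that day-9 data are still sparse, and any increase should exceed the historical range and show dose dependence or reproducibility.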